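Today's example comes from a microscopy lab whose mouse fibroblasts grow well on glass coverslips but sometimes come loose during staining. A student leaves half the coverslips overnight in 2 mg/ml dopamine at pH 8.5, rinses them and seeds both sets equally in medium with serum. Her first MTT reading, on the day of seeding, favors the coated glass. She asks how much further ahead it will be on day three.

She should expect it to be behind. You may feel that better grip ought to mean better growth, but these cells were already growing well. Polydopamine alone can help them attach and then slow their division for as long as they sit on it. The coated glass leads for roughly twelve hours and drops below bare glass over 24 to 72 hours. Serum does not prevent this.

How would you show it? Read both surfaces early and again on each of three days, subtract matching cell-free blanks, and divide coated by bare at each time. Count cells by DNA content on parallel coverslips, and divide signal by count. If that quotient holds steady while the total lags, you have fewer cells, each as active as before. An EdU pulse then tells you whether fewer are copying their DNA.

Notice that adding free polydopamine to the medium would miss all this, because the effect needs contact with the coating. Laboratories disagree on how general it is, so she should run that time course before switching coverslips.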